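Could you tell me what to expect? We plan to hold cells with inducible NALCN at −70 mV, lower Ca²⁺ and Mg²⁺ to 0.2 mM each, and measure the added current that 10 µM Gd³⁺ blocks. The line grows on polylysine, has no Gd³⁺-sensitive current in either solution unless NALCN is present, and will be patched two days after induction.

You are defining a current by what a blocker removes, which misleads whenever the blocker also removes something else. In neocortical neurons, low divalents probably recruit an outward current that Gd³⁺ blocks too, hiding NALCN near rest. There, one scales from −100 mV for a rough estimate, which may still be low.

That error requires a second Gd³⁺-sensitive current, however, and without NALCN your cells have nothing for Gd³⁺ to block in either solution. Expect an inward difference current that reflects NALCN's gain. Record at −70 mV as planned, and subtract the low-divalent response with Gd³⁺ from the response without it.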